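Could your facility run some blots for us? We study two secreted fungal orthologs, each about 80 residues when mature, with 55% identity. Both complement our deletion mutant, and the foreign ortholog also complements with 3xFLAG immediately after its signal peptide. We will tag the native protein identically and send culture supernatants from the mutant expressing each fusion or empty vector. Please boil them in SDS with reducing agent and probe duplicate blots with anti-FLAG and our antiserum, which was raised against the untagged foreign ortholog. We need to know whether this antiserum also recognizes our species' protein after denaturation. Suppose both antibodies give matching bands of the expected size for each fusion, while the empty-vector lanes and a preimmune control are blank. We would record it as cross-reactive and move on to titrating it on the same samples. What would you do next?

At 55% identity, two proteins may or may not share linear epitopes, so the conclusion rests on whether anything else could explain an antiserum band in the native fusion lane. The shared tag is one candidate, but the antiserum was raised against untagged protein and has no particular reason to recognize FLAG. An unrelated secreted protein should also appear with empty vector, and antibodies present before immunization should show in the preimmune control. Both are blank in the proposed outcome.

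Secretion offers several opportunities for a small protein to be altered or lost. The tag could disturb signal peptide cleavage, fungal proteases could remove it, or the protein could remain bound to the cell wall. A chain of this size could also pass through the membrane during transfer. These possibilities would make a missing band difficult to interpret. However, a FLAG band of the expected size shows that enough tagged protein reached the supernatant and stayed on the blot, and a matching antiserum band points to the same molecule. Because the host is the deletion mutant, no endogenous copy complicates that assignment.

Complementation has not been shown for the tagged native protein. Does that gap matter here? The samples will be boiled and reduced, and the question concerns recognition of the denatured sequence. Even an inactive fusion would carry that sequence, so another complementation test would not change the reading. A chance epitope at the tag junction is conceivable but remote.

What remains unknown is how strongly the antiserum binds each ortholog, and whether it could detect the native protein at natural abundance. Recording cross-reactivity claims neither. The planned titration begins to address sensitivity, with the common FLAG signal providing a reference for the relative amounts of the two fusions.

The blots should be run as requested. Given the stated pattern, the antiserum can be recorded with good confidence as cross-reactive after denaturation, and the next step is to titrate it on the same samples.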